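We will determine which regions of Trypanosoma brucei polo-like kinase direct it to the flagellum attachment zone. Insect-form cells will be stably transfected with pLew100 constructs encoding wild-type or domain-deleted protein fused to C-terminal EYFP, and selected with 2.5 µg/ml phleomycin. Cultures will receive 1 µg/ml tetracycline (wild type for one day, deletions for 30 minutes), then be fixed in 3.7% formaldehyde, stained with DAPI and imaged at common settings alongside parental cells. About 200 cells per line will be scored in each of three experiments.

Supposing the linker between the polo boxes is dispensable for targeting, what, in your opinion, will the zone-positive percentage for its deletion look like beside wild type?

If the linker is dispensable, its deletion should reach the attachment zone about as often as wild type, provided that both lines contain enough fluorescent protein to score. Ordinary variation in expression between lines might not matter much, but here wild type is induced for a day and the deletion for 30 minutes, a 48-fold difference in time.

In those 30 minutes, the transcript must accumulate and be translated, and the fusion must fold and reach the zone. EYFP also needs roughly tens of minutes to mature at insect-form culture temperatures, so much of the little protein made will still be dark at fixation. Wild type will have had about two cell cycles to accumulate. At common imaging settings, a correctly targeted deletion protein could easily be indistinguishable from parental autofluorescence.

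This bias affects only the deletions and pushes in the same direction as a real targeting defect. Scoring 200 cells in three experiments will simply reproduce it. All lines should instead be induced for the same period, chosen from a short time course, with comparable expression confirmed by anti-GFP blot and cells compared at similar brightness and cell-cycle stage. Under those conditions, the two percentages should be similar.

As the experiment is written, I expect the linker deletion to score far below wild type, possibly near zero, even though the linker is not needed for targeting.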